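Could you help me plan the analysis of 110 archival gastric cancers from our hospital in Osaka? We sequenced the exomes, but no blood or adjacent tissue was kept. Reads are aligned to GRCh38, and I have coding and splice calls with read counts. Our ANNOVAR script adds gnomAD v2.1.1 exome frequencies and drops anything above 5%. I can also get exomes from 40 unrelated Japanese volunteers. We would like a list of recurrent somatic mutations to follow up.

Replace the frequency source first. An old release can entirely lack alleles that most of your patients inherited, and these will look like recurrent mutations. A 5% cutoff offers no protection when there is no frequency to test. Moving to v4 exomes may remove about a quarter more variants, although that estimate rests on limited evidence and may vary with ancestry, build and quality filters.

1. Split multiallelic records, left-align indels and annotate with current East Asian frequencies. Keep missing values distinct from zero, because absent does not mean rare.

2. Remove variants above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel. Expect the exome upgrade to matter most, with the other sources adding several percent. A national panel alone could miss half or more of the total.

3. Annotate identical calls with both exome releases and compute 100 × (new removed − old removed) / old removed. Break down the gain by variant type and by whether the old entry was missing or below the cutoff.

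4. Check highly recurrent survivors and your shortlist against a second Japanese resource, if one is accessible.

5. Inspect quality flags and allele numbers for removed variants, especially those common only in gnomAD exomes. Some may be artifacts.

6. Process your 40 volunteers identically and compare which variants are classed as common. Combining databases can sacrifice real mutations, so if sensitivity matters, review removals that are uncommon in the volunteers.

7. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Flag it as possibly germline if the result exceeds one half. A substantial share may be flagged even now.

Report what remains as candidates. Confirming somatic status requires normal tissue from the same patients.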